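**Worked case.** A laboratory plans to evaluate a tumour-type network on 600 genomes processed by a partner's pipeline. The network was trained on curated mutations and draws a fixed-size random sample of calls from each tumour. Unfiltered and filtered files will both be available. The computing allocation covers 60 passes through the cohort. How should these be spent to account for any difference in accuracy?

Sampling a fixed number of items makes true and false entries compete for places. Repeating the draw smooths out chance variation, but an error common to all samples returns in every draw, probably displacing real information and favouring the same wrong answers.

A context-specific false substitution would be such an error. Thirty passes on each file would measure its damage precisely without identifying it, and the laboratory might attribute the loss to many small faults.

The budget should allow for the possibility that one artefact causes most of the gap, and that removing it alone largely restores performance. Reserve a third of the tumours. On the rest, average five runs each for unfiltered and filtered calls. Use the 96-class spectra and repeat context to choose four candidates that are in excess across unrelated tumour types, and give each removal five runs. On the reserved tumours, run both baselines, the best removal, and a control deleting equally many other failed calls, again five times each. This fits comfortably within the allocation. Report the candidate's gain divided by the full gain from filtering.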